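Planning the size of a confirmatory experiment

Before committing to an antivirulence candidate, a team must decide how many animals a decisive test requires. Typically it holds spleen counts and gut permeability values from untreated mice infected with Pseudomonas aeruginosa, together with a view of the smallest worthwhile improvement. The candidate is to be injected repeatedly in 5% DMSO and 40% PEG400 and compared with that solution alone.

For 80% power at a two-sided 5% significance level, each group needs approximately n = 16(s/d)² animals, where s is the standard deviation and d is the expected difference. Taking d from untreated animals assumes that the vehicle does nothing.

Here that assumption is unsafe. PEG400 inhibits P. aeruginosa at everyday formulation strengths, and this blend can lessen organ burden and inflammation despite remote injection. If it halves the available difference while scatter stays constant, four times as many animals are needed. If it removes the difference, neither matched controls nor larger groups will retrieve it, and a good candidate may be abandoned.

Vehicle selection therefore precedes the calculation, with inactivity ranked above solvent power. Begin with an injectable cyclodextrin at 10–20% w/v in water, and exclude slowed bacterial growth in culture. Because animal data are scarce for any of these vehicles, compare it with equal-volume saline in infected mice under the intended regimen. Accept it if the shift is small relative to d, estimate s and d from the vehicle-treated baseline, and include both controls.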